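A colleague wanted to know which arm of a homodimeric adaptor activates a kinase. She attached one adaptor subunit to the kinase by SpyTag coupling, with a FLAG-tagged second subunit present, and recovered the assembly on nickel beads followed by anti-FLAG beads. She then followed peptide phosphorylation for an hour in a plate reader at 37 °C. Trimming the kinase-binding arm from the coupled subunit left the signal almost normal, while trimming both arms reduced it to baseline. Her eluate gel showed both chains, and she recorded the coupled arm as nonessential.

The conclusion is premature, because the gel does not show what existed in the warm wells. Like a genetic fusion, SpyTag coupling secures only one subunit. If the trimmed arm helped stabilize the assembly through the kinase, the FLAG subunit may depart despite an untouched dimer interface. Its wild-type homodimers could then activate the kinase from solution.

The priority is to incubate every variant for an hour at 37 °C in reaction buffer, then measure its mass by size exclusion with multiangle light scattering at that temperature. Free adaptor dimer or roughly double-mass assemblies would mean that her signal belongs to a mixture. Retention time is insufficient, since flexible arms affect it.

She should also trim only the FLAG subunit, and run kinase with and without uncoupled adaptor. Only variants that remain one species of the correct mass can support an assignment. Even a low signal from an unstable variant could simply reflect disassembly.

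Finding free dimer would not prove rescue. Titrating wild-type adaptor into the doubly trimmed complex would test whether it is plausible.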